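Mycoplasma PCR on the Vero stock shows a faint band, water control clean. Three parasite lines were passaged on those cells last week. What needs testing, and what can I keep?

Treat the Vero stock and all three parasite lines as positive until cleared. A faint band of the right size with a clean water control is probably real. You can keep the parasites in quarantine, along with anything frozen before exposure.

1. Retest the Veros using fresh supernatant from a dense culture grown for at least three days without antibiotics. Include positive and extraction controls, plus a spiked sample to detect inhibition. Sequence the band or use an enzymatic assay if it stays faint.
2. Test all three parasite lines now and again after two to three weeks, since early negatives can miss light contamination.
3. Test other cultures sharing the hood or reagents, and an earlier Vero vial. Discard opened media and clean the hood and incubator.
4. If confirmed, discard the Veros and restart from a tested vial. Recover the parasites from stocks frozen before they met this batch, and test those too.
5. For an irreplaceable line, freeze a labelled backup, then treat with Plasmocin or a similar agent on clean cells. Keep an untreated flask, because these antibiotics can harm parasites, especially apicomplexans. Require two negative tests, two and four weeks after treatment.

If fresh Vero samples are negative twice and the parasites stay negative, keep everything. Otherwise, flag experiments done since the last clean test.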